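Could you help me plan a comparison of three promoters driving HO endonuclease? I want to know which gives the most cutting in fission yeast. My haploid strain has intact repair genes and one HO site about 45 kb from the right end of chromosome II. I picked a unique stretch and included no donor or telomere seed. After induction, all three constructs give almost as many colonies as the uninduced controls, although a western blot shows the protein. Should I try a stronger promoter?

Hold off, because your enzyme may already cut well. Near that end, cells can shed the distal fragment and degrade around 20 kb inward to a repeat. Recombination with another end's copy restores a telomere and leaves nothing to recut.

1. Check that nothing essential lies distal to your site. If so, look for repeats shared with chromosome ends, all the way inward to the first essential gene.
2. Compare active and inactive HO during the first hours by qPCR across the site, normalized to an uncut locus. Strong cutting with normal plating disqualifies survival as your readout.
3. Most importantly, rebuild the assay at lys1 or another internal site between essential genes, avoiding flanking direct repeats.
4. Confirm killing there. Then calculate induced divided by uninduced colony-forming units, normalized to a no-site strain. The lowest value wins. Shorten induction if the promoters tie at the floor.

Few loci have been examined for this rescue, so map several existing survivors by PCR over tens of kilobases inward and sequence their junctions.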